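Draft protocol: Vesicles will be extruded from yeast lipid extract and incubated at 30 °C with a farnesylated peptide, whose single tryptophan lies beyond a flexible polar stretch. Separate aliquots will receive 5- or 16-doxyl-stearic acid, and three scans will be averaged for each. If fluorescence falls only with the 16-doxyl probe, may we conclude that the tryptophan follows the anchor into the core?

Comments: This inference locates one moving group by its encounters with another. Contact shows that they met, but either could have made the journey.

For PEG-linked peptides anchored in POPC, your proposed pattern can come from a water-exposed tryptophan, probably because 16-doxyl travels to the interface. Whether that happens in yeast lipids needs checking, or you may claim insertion for a surface residue.

1. Assign no depth from this pattern, and verify that both probes incorporate.
2. Titrate acrylamide with and without vesicles, exciting at 290 nm, and include unfarnesylated peptide.
3. Compare spectra for a blue shift and brightening.
4. Confirm binding independently with di-8-ANEPPS.
5. Conclude burial only if strong acrylamide protection and the spectra agree. If the peptide is bound but accessible, place the tryptophan at the surface.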